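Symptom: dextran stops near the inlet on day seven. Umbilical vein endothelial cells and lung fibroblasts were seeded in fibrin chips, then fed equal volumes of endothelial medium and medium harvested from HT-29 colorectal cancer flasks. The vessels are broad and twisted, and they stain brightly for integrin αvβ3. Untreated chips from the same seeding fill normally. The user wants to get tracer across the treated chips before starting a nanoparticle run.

The likely cause is excess conditioned medium. Fractions of one-half upward brighten the marker while deforming vessels until flow becomes erratic.

Reseed, and from 48 hours feed one part conditioned to two parts fresh medium. Drop added VEGF and FGF from every chip after 24 hours, the timing that goes with this ratio, and hold other supplements at normal final concentrations. Trial keeping both factors too, since untreated networks can open that way. The ceiling is only loosely established, so check a weaker mix alongside. Accept a dose only when tortuous vessels reliably pass dextran.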